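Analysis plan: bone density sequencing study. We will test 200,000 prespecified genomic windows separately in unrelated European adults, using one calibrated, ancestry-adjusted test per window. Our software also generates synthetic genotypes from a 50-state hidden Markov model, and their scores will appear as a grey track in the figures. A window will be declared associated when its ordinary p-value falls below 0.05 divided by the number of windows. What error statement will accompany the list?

We will state that the chance of declaring any false association is at most 5%. This follows from the Bonferroni correction. Each unassociated window has at most a 0.05/200,000 chance of passing, and those chances sum to no more than 0.05, however strongly the windows are correlated.

The synthetic genotypes, known as knockoffs, matter when they serve as negative controls that set the selection threshold. In simulated European-like sequencing data with separately tested windows, knockoffs from a 50-state hidden Markov model let through more false discoveries than the target allows, for rare and common variants alike. Multiplying that target by the number of hits then gives too small a count.

In our study they only supply a track in the figures. Neither the p-values nor the cutoff depends on them, so their quality cannot change the list or its error bound.

We will therefore test the real genotypes, select every window with p below 2.5 × 10⁻⁷, and report those windows as associations at a family-wise error rate of 5%.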